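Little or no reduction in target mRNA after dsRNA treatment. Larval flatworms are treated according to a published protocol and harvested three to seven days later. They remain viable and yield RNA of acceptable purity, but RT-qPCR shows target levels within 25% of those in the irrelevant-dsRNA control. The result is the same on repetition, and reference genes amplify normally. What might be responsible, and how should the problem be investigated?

The likeliest cause is that too little intact dsRNA is reaching the cells that express the target. The main alternatives are an assay that conceals real knockdown and a target that responds poorly. The most informative experiment is to run a dsRNA already proven in the species, such as cathepsin B in schistosomula, alongside the target and the irrelevant control.

Two quick checks should come first. Run the dsRNA on a gel and remake it if it is smeared or undersized, because absorbance does not reveal degradation. Then confirm that the qPCR amplicon lies outside the dsRNA region, since carried-over dsRNA can be reverse transcribed and counted as transcript. If they overlap, retest the existing cDNA with new primers. Include a no-RT control, as genomic DNA can also mask a reduction.

If the positive control fails too, concentrate on delivery. Compare the procedure with the original for larval age, dose and especially exposure time. In newly transformed Schistosoma mansoni schistosomula, long dsRNA probably enters mainly by ingestion during culture, so washing straight after electroporation can leave little knockdown, particularly of gut genes. This varies between laboratories and may not apply to other stages or species, so test continuous soaking at 30 and 90 µg/ml, replenished at medium changes, with and without electroporation, beside the current procedure. For schistosomula, a usual setting is one square-wave pulse of 125 V for 20 ms in a 4 mm cuvette, though other species need their own optimisation. Incubating dsRNA overnight in the culture medium and running it on a gel will reveal nuclease activity, which a new serum lot or less serum may cure.

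If the positive control works, the problem is specific to the target. Verify the template by sequencing, and confirm that the gene is well expressed at that stage, since Cts above about 32 make modest changes hard to measure. Then test two new, non-overlapping fragments, sampling at days 2, 4, 7 and 14 to catch transient or slow silencing.

Some genes remain refractory, particularly in tissues that dsRNA reaches poorly. The fallbacks are then siRNAs, a different life stage or, where available, a selective inhibitor.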